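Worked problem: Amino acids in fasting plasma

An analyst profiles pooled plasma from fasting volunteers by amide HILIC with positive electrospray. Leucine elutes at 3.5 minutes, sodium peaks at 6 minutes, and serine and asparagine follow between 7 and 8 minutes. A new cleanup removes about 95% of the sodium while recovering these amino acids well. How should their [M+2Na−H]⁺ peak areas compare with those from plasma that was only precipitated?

A hasty answer lowers all three areas and probably gets serine and asparagine wrong. Adduct area is roughly proportional to recovery × ionization efficiency × adduct fraction. Sodium's broad band suppresses ionization, so cleanup can restore more signal than it costs, while residual sodium still forms adducts. Predict increases for polar amino acids eluting after sodium, here serine and asparagine, and a decrease for early, less polar leucine. Evidence for this pattern is limited and its explanation unproven. Check it by locating sodium at m/z 226.95 and comparing absolute adduct areas in matched extracts.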